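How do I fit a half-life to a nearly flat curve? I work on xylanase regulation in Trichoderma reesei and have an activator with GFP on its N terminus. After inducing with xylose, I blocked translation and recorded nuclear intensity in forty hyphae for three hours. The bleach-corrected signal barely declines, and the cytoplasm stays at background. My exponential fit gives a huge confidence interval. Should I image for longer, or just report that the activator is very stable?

I would do neither yet, because your curve may describe the lifetime of GFP. The tag resists proteases and can remain fluorescent when its partner is gone. In T. reesei it also appears to pass poorly through nuclear pores, so a clean cytoplasm offers no reassurance. You need to follow the full-length protein on a Western blot.

1. If you have not done so, compare N-terminal and C-terminal tags by complementing the deletion strain, and use a fusion that restores function.
2. Rerun the chase with cycloheximide, starting at about 50 µM. Each time you image, freeze a portion of the same culture at once. Prepare extracts cold with protease inhibitors.
3. Blot equal amounts, around 20 µg per lane, with anti-GFP. Do not trim off the bottom of the membrane, because free GFP runs at about 27 kDa.
4. Add an untagged extract and a much smaller amount of GFP-only extract. Carry a stable fusion through the procedure to help spot breakdown in the tube. Look at the GFP-only hyphae too, to check whether the tag equilibrates between nucleus and cytoplasm.
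5. Quantify below saturation. For each lane, record the loading-normalized full-length signal and calculate intact fraction = full-length signal / total of all GFP-specific bands.
6. Overlay the full-length and fluorescence curves. If the intact fraction remains high, imaging is a reasonable stand-in. If it drops and the band vanishes faster than the light, fit your half-life to the band. A specifically nuclear amount requires blotting nuclear fractions.
7. Compare activator levels with xylanase transcripts in a parallel culture without the drug.

I cannot give you a correction factor. The bias has not been well quantified, nuclear degradation is an inference, and some fusions stay mostly intact. Your present data support only persistent nuclear GFP fluorescence, with an undetermined and possibly falling amount of intact activator.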